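It seems natural that an infected kidney stone should yield colonies however it is crushed. In fact, a lightly colonised stone can test sterile after brief hand grinding, probably because coarse fragments hold the organisms in, whereas bead beating detects more. A negative result is only as trustworthy as the step that opened the specimen.

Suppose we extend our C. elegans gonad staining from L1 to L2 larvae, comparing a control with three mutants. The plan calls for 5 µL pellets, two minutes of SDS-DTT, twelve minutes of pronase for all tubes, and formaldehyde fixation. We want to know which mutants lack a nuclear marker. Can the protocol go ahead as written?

It scores absence behind a covering that nobody has confirmed is open, and closed specimens give false negatives. Pronase does the grinder's work, so a resistant mutant might be recorded as lacking the marker. A slurry would be useless here, however, because the gonad must hold together.

Among L1s, strains without reported cuticle defects inexplicably differ, needing 7 minutes, 15–30, or occasionally more than 30. Whether L2s do so is unestablished, so pilot them first.

1. Digest similar pellets of all four strains, inspecting 1–2 µL from each every few minutes.
2. Stop each tube with 900 µL of L-15 containing serum when fragments and single cells begin to increase. Note whether the times differ.
3. Check that this endpoint preserves gonads and lets a control antibody stain internal nuclei.
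4. If it does, use it for every tube. Do not score blank larvae from tubes that never reach it.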